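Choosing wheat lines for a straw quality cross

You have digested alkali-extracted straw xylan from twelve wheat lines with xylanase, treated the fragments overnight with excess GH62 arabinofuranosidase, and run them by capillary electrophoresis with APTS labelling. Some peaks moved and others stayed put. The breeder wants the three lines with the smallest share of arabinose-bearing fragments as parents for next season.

Do not rank the lines yet, because stationary peaks may contain arabinose. GH62 can leave an arabinose attached when the next xylose carries arabinose or glucuronic acid, despite ample enzyme and time. A line with clustered side chains could therefore look falsely low.

1. Split each sample into undigested, GH62 and GH51 aliquots. GH51 can remove crowded arabinose. Confirm that both enzymes work on a substrate with isolated arabinose.
2. Compare each digest with its undigested trace. Peaks moved by both enzymes suggest isolated arabinose, and peaks moved only by GH51 suggest crowding.
3. Test peaks resisting both with a GH3 xylosidase known to remove xylose caps from arabinose. Crowding might block this enzyme too.
4. Match fully debranched products to linear standards, and confirm major assignments by tandem mass spectrometry.
5. In the undigested trace, divide the summed area of all arabinose-bearing peaks by the total oligosaccharide area. Rank on that fraction.

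Evidence covers few enzymes and laboratories disagree, so check your GH62 on known isolated and adjacent substitutions.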